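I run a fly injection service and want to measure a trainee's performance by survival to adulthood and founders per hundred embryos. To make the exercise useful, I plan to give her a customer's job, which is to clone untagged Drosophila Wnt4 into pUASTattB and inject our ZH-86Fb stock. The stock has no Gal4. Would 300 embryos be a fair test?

That plasmid could make a skilled injector look incompetent. Even in a stock lacking Gal4, untagged Wnt4 in pUASTattB can kill larvae and pupae and leave you without founders. In that event, she would do no better with a bigger batch, a more dilute preparation or a cooler room.

Assess her with an innocuous insert such as GFP. For the customer, propose pJFRC81-Insulated-GGA, specifying the complete name. At ZH-86Fb it yields transformants for Wnt4, as for every other fly Wnt. Put the GFP in that backbone too, and have her inject 200 to 300 embryos with each on the same day.

Tally larvae, pupae, adults and founders separately. Your own counts matter, because labs' experiences with these constructs are mixed, and Wg in pUASTattB works for some. Poor results in both groups point to technique or materials. Much greater losses with Wnt4 alone, and no founders, mean that the design needs changing.

Grade her on the GFP batch, and ask the customer to approve the insulated vector today.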